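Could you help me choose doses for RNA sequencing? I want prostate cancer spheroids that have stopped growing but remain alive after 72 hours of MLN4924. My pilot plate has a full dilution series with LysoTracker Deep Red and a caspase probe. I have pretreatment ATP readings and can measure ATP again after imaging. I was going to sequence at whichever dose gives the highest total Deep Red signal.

That rule would probably select nearly unaffected spheroids. Deep Red labels the living outer layers, so its total declines with ATP, and the slight brightening during arrest cannot offset lost growth.

Normalize the totals to vehicle and look along the descending portion. Choose doses where spheroids are smaller but intact, mean intensity is preserved, caspase signal is low, and final ATP is at or just above its pretreatment value. These suggest arrest without proving senescence. Support comes from few models, so confirm that your fluorescence and ATP curves agree before sequencing.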